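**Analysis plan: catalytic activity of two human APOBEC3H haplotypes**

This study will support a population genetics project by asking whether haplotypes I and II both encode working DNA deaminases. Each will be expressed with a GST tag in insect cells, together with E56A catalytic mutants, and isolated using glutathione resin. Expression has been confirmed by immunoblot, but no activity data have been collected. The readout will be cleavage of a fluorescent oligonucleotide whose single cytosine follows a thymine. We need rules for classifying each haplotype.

**Primary material.** All classifications will rest on protein still attached to freshly washed resin. The haplotype I fusion from insect cells can become undetectable in activity assays once eluted, so comparing eluates could pass off handling damage as a genetic difference. Both haplotypes will be captured and assayed in a single session, as resin-bound activity also declines at 4°C.

**Starting protocol.** Resin will receive cold washes of PBS with 250 mM NaCl, initially with 1% Triton X-100 and finally without. It will be brought to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. We will immediately distribute 18 µL samples using wide-bore tips, resuspending each time, and add 2 µL of 1 µM substrate. After two hours in suspension at 37°C, the beads will be pelleted. Supernatants will undergo uracil DNA glycosylase treatment, alkaline cleavage and denaturing electrophoresis.

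**Outcome and normalisation.** The outcome will be product/(product + remaining substrate), with background removed from both intensities. Enzyme inputs will be matched on a stained gel. Equal lysate inputs are unsafe because abundance can differ, with haplotype I roughly tenfold scarcer in human cells. At matched amounts, we expect broadly similar activities.

**Run acceptance.** E56A and glycosylase-free lanes must lack product. A uracil-containing oligonucleotide exposed to beads must be recovered and cleaved. Weak reactions will be repeated with more or fresher resin, with and without RNase A, since RNA may inhibit the enzyme.

**Interpretation.** No haplotype will be called inactive on the strength of an eluate, even one prepared quickly or treated with RNase. Because the elution loss is unexplained, unquantified and known for only one construct, we will also compare resin and eluate from each batch at equal protein input. Product from resin alone will be attributed to loss during elution. We will not estimate kinetic constants from these data.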